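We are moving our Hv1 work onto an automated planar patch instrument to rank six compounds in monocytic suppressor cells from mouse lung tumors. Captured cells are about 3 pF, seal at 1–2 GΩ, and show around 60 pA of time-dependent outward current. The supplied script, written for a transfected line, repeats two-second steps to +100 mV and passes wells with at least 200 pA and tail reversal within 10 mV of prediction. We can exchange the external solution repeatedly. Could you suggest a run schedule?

Change the script's pass criteria first, because they would reject most of your real recordings. These cells seldom reach 200 pA, and on a chip, just as with a pipette, residual leak pulls the reversal of tiny tails toward zero. Repeated long steps also seem hard on them, although that has not been quantified, so compare well survival in your pilot.

1. Load strongly buffered solutions of impermeant ions, at pH 6.2 inside and 7.4 outside.
2. Program a −80 mV holding potential and a two-second ramp from −60 to +150 mV every 10–15 seconds. This activates the channels strongly with little time at extreme voltages.
3. For every sweep in every well, fit I = aV + b from −60 to −30 mV and subtract the line from the whole trace. Confirm that this stretch is straight and below threshold. Your seals pass roughly 70–145 pA at +145 mV, so even modest leak drift could swamp a drug effect.
4. Average the corrected current near +145 mV over two or three steady sweeps.
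5. Exchange the outside through pH 6.4, 6.2 and 5.7, then restore 7.4. Current should fall and recover, with threshold climbing about 40 mV per unit from near −15 mV.
6. Give each well one compound at one or two concentrations. Calculate plateau current divided by baseline, and run vehicle wells on the same schedule.
7. End with 200 µM ClGBI, which should remove around 75% in vehicle wells. It goes last because washout is slow, and it supports identity only together with the pH response.

Pass wells with steady leak and baseline, current well above subtraction error, and reversible pH sensitivity. Derive numerical limits from your own chips' noise and drift.

Finally, examine hits with steps and tails in the transfected line. Slowed gating or altered internal pH can imitate block on ramps, though this check speaks only indirectly for your primary cells.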